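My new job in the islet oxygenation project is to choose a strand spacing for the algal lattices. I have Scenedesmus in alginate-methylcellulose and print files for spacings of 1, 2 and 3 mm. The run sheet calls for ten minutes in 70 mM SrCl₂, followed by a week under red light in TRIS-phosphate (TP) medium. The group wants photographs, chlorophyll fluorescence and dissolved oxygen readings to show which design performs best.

A printed alga's photosynthetic yield can reflect which liquid it entered just after crosslinking, days before the reading. Scenedesmus moved directly from strontium into an RPMI-based medium can look healthy and then die. That transfer calls for five minutes in TP first, since a fleeting rinse does little.

My lattices, though, go from the bath into TP and stay there all week. They spend those first five minutes in their own medium anyway, so a separate soak would add nothing. I will follow the run sheet as written.

1. I will print replicate lattices at each spacing from one batch of ink, recording how much goes into each. Otherwise, a design could win simply by holding more algae.
2. I will crosslink each for ten minutes in 70 mM SrCl₂, staggering the starts to keep the exposure equal.
3. I will draw off the bath and add the same volume of TP to every well, enough to cover the lattice.
4. I will incubate the plates together under red light at about 100 µmol photons/m²/s, mixing up the positions so that no design gets all the brightest spots.
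5. On days one, four and seven, I will photograph the greening and record steady fluorescence in the light, F, and the peak during a saturating pulse, Fm′. The yield is Y(II) = (Fm′ − F)/Fm′.
6. I will measure dissolved oxygen at a fixed interval after a medium change, alongside a cell-free well. Yield describes how efficiently absorbed light is used, so it cannot rank total oxygen output by itself.

Then I can recommend the spacing that gives the most oxygen for the amount of ink while holding its shape and sustaining its yield. My report will state that the ranking applies to culture in TP.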